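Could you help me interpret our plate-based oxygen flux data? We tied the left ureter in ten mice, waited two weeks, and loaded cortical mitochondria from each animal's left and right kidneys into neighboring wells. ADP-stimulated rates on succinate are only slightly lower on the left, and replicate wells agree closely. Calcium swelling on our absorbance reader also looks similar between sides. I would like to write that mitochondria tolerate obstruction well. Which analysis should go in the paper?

Most people would start with a paired test of left against right. That tells you whether the sides differ, but your claim requires the right kidney to be healthy. It has spent two weeks doing extra filtration and sharing blood with an injured organ, and its mitochondria can be substantially impaired. Whatever the instrument, you are measuring:

Left − right = (left − sham) − (right − sham).

Any shared loss cancels, however many wells you run. Compensation on the right can also create a difference. Here is what I would do.

1. Run a new cohort that includes sham-operated mice, with surgery and harvest on the same schedule. This matters most, because no reanalysis can supply the missing baseline.
2. Isolate sham, obstructed and contralateral mitochondria together. Put all three on every plate at equal protein concentration.
3. Measure respiration with pyruvate plus malate and with succinate plus rotenone. One can look normal while the other is impaired.
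4. Estimate obstructed minus sham, contralateral minus sham and obstructed minus contralateral with confidence intervals, pairing the last within mice. Decide beforehand what difference would matter. Call the right kidney normal only for endpoints where its interval against sham excludes that difference.
5. For swelling, report absolute absorbance at 520 nm alongside (initial − final)/initial. Scaling traces to their starting values conceals baseline differences, and already swollen mitochondria may barely respond to calcium.
6. Include EGTA and cyclosporin A controls to test whether low absorbance reflects permeability transition, since purity also affects scattering. Compare mitochondrial recovery, although equal yields do not prove health.

For now, write that you detected no difference between kidneys and that the design cannot separate no effect from an effect on both. Bilateral impairment is plausible, but the evidence for it is narrow, and only concurrent shams can show whether it occurs in your mice.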